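Two players see a cue, and win if they press their buttons almost together. The game is meant to measure coordination, but people who simply react as fast as possible also win often, because hurried reaction times are naturally alike. Racing pairs therefore look well attuned.

Any score with a second contributor can flatter the group that has more of it.

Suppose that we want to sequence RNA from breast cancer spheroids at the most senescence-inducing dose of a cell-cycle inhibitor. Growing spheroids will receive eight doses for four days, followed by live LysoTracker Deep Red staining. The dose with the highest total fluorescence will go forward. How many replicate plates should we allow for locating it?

Here too, the winner is chosen on a number with two inputs. Fluorescence corresponds to wins, senescence to coordination, and the amount of living tissue to speed. The least inhibited spheroids will be largest, so we would probably sequence a nearly inactive dose. Replication would only make that choice more consistent.

In prostate cancer spheroids treated for two to four days, total Deep Red reports viability. It stains the living outer layers and falls with ATP, and the slight brightening on arrest produces no peak. Check whether breast spheroids do likewise before allocating plates:

1. Run one pilot, keeping spheroids below about 450 µm. Measure starting ATP in spare wells.
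2. Add a caspase-3/7 probe with the drug.
3. After treatment, add 20 nM dye and read as uptake plateaus, provisionally at eight hours.
4. Measure ATP in those wells. If both curves descend together, stop looking for a maximum.
5. Replicate doses that leave small, intact spheroids with little caspase signal and at least their starting ATP. Confirm senescence independently before sequencing.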